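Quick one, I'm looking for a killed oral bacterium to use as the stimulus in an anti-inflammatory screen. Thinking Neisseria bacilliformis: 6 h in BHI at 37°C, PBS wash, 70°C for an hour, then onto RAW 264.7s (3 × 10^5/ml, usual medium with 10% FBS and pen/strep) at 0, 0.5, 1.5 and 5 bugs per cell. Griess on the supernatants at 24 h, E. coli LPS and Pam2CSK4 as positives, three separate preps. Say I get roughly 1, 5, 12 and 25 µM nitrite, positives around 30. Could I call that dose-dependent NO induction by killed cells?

The first consideration is whether heating leaves survivors that multiply and inflate the dose. Neisseria are heat-sensitive and form no spores, so an hour at 70°C is a generous treatment for a washed suspension. Any rare survivor would then face penicillin, streptomycin and macrophages. To distort the dose, it would have to grow towards the roughly 10^5 to 10^6 bacteria per ml being added, which is very unlikely. Plating each heated prep would document the kill.

The other materials could in principle supply a signal of their own. BHI contains tissue digests, but washing and dilution leave very little, and PBS adds essentially nothing. Heating denatures bacterial enzymes, preventing bacterial production or consumption of nitrite, while leaving lipooligosaccharide and lipoprotein lipid groups active. It may release some membrane material, but that is a normal part of a killed preparation. FBS helps deliver endotoxin to its receptor, and any background from serum, antibiotics or phenol red is included in the 1 µM zero-dose reading. None of these plausibly creates a spurious 24 µM rise.

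Yes, roughly 1, 5, 12 and 25 µM across three preps supports dose-dependent NO induction, measured as nitrite, by heat-killed N. bacilliformis. Five bacteria per cell is a reasonable screening dose, giving a wide window while remaining slightly below the positive controls.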